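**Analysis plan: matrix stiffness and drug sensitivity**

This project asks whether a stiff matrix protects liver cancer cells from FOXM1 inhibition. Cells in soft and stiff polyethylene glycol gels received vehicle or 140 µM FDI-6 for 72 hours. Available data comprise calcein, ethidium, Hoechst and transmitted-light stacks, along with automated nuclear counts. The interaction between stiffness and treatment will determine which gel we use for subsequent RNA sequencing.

**Primary measurement.** We will replace the nuclear counts with cell-body counts. FDI-6 at high concentration can make around half of nuclei undetectable without making those cells ethidium-positive. If this varies with stiffness, nuclear counts could produce a false interaction. Its extent in liver cells is uncertain and will be measured.

**Processing.** Bodies will be segmented from calcein without nuclear seeds or roundness limits. We will add ethidium-positive cells, flag bodies found only in transmitted light, and tabulate inseparable colonies separately. Independently segmented DNA will be assigned to bodies, using thresholds from background and depth-matched vehicle cells in each matrix.

**Models.** Log cell count per gel will be modeled on stiffness, treatment and their interaction. The ethidium-positive, fragmented-nucleus and undetectable-nucleus fractions, each calculated over all cells, will be analyzed with the same predictors. Nuclear size will always appear beside the undetectable fraction.

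**Decision.** We will select a gel only after blinded manual counts support the segmentation in all four groups, vehicle cells nearly all show nuclei, and missing signal has been examined by lamin staining after fixation.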